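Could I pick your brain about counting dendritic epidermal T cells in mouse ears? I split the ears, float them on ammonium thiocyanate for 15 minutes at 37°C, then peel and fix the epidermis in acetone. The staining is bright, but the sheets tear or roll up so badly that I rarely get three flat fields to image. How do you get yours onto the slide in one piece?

Get the sheet flat on the slide before it meets acetone, which makes it brittle and sets any curl. Peel in a drop of PBS on a charged slide, epidermis down, lifting the dermis away so the fragile layer never has to move. Tease out the edges with a fine wet brush, wick off the liquid and let it dry until stuck. Then fix in cold acetone for 5 to 10 minutes and stain inside a hydrophobic ring, washing gently.

If it tears during peeling, separation is probably incomplete. Scrape off leftover cartilage, float dermis down on fresh 0.5 M thiocyanate and extend to 20 minutes. It should come away with almost no pull. Hair also snags, so depilate furry ears first.

If you prefer staining floating sheets, try 4% paraformaldehyde for 10 to 15 minutes, checking your antibodies on a spare piece. The sheets stay more pliable, and you can mount them by bringing a slide up underneath them in a dish of PBS. A few nicks in the rim help a cupped sheet lie flat.

Failing that, fix and stain unpeeled ear halves and take short confocal stacks through the epidermis.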